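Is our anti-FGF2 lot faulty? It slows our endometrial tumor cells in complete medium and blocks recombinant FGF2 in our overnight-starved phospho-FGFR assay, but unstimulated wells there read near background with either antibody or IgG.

Your lot looks fine. It blocks recombinant FGF2, which is the direct test of its activity, and with unstimulated wells already near background there is no signal left for it to lower.

I'd suspect the overnight starvation. It can lower endometrial tumor cells' own FGF2, hiding a loop that runs in complete medium while leaving the response to added ligand intact. Changing to starvation medium also removes accumulated FGF2, as does any rinse or refeed before treatment. Steady autocrine signaling can also fall below the detection limit for phospho-FGFR yet still affect growth over days.

If you only needed to check the lot, carry on using it. If you also want to show endogenous signaling, let the cells condition a small volume of complete medium for 48 hours, then add antibody or IgG at your growth assay dose without changing the medium. Harvest at about 2 and 24 hours and blot for phospho-FRS2 and phospho-ERK, which are often easier to detect. FGF loops survive starvation in some other cell types, so check yours by comparing FGF2 staining and basal phospho-FGFR in fed and starved wells.

Include an FGFR inhibitor, such as 100 nM PD173074, to show how much of the signal depends on FGFR. A drop with both antibody and inhibitor supports an FGF2 loop, while a drop with the inhibitor alone suggests another FGF or ligand-independent activity. If serum keeps ERK high throughout, rely on phospho-FRS2 or phospho-FGFR, and use 0.5 to 1% serum only if FGF2 expression holds up there.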